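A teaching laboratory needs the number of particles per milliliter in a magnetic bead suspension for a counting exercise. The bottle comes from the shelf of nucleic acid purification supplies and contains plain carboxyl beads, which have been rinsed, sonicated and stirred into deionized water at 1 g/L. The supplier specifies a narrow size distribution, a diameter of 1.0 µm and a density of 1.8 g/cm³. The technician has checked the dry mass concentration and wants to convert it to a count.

Dry mass is the sum of the masses of all the beads. A sphere of diameter d and density ρ has mass m = ρπd³/6, so a mass concentration c contains c/m beads per unit volume. If each freely moving particle holds an average of k beads, the particle concentration is N = 6c/(kρπd³).

The remaining question is k. It can greatly exceed one when oligo(dT) beads carrying RNA are stirred in water, where they can gather into clusters several micrometers across within minutes, probably through RNA interactions. Those beads stay essentially single in high-salt buffer containing SDS, so they would need to be counted in that buffer.

This bottle holds plain carboxyl beads with neither oligo(dT) nor RNA. Such beads stay separate in water, and they are themselves the material to be counted. We can therefore set k = 1 and use the ordinary conversion.

With d = 1.0 × 10⁻⁴ cm, each bead weighs about 9.4 × 10⁻¹³ g. Dividing 1.0 × 10⁻³ g/mL by that mass gives about 1.1 × 10⁹ particles per milliliter.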